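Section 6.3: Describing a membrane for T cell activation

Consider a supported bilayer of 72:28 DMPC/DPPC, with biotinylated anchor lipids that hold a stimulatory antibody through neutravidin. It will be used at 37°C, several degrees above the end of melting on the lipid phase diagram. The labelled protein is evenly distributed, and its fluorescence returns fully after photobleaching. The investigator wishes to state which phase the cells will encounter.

Complete recovery shows only that the fluid is connected. Near the melting range, neutravidin binding can itself create submicroscopic domains, probably gel, which anchors bypass and bare-lipid diagrams omit.

Therefore, scan 3 µm fields by atomic force microscopy at 37°C, add protein at the experimental loading, and rescan after an hour. Also compare diffusion with that on fully fluid DMPC, matching support, anchors, loading and temperature. New patches and reproducibly slower diffusion suggest obstacles within connected fluid. Because gel identity is inferred, check whether warming reversibly removes them.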